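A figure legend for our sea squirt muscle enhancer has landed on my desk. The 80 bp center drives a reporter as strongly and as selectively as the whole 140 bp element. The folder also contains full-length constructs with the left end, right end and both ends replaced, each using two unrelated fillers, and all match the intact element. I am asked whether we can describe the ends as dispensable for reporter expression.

I would hesitate if this rested on trimming alone, since a core that functions by itself can be silent between substituted flanks, a particular worry when trimming changes the pattern. But these ends have already been replaced at constant length, singly and together, with different fillers. Deletion and substitution agree, and both strength and specificity hold. The ordinary reading is therefore right, and I need no further constructs. I will write that the center is sufficient and the native flanking sequences are dispensable for muscle expression in this reporter assay.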